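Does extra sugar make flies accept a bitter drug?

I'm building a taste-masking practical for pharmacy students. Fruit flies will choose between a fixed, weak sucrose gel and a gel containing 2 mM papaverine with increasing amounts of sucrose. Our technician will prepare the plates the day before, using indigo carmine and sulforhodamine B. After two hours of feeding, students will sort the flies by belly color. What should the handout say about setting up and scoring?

Belly color records a meal only for as long as the dye stays visible. Papaverine has been observed to dim indigo carmine over time, so every bench should have the drug in red and the drug-free gel in blue. With the colors reversed, flies that accepted the drug may look unfed, and those that tried both gels may look simply red. The class would find too much rejection and too little feeding, and might conclude that masking takes more sugar than it does. Having half the benches reverse the colors would keep half that bias in the class average.

For the technician:

1. Use sulforhodamine B at 0.5 mg/mL in all papaverine gels and indigo carmine at 0.25 mg/mL in the plain gel. Alternate their placement only.
2. Pour extra plates with equal sucrose in both colors and no drug, so the class can measure dye preference separately.
3. During a rehearsal, mix each dye into gel with and without 2 mM papaverine. Look at the samples immediately, then after overnight storage plus the feeding period. The fading is known only qualitatively from two-hour assays, so check your longer schedule directly.
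4. Feed each colored gel alone and dissect some flies to see whether it shows in the gut. Use the stored samples to help distinguish poor intake from lost color.

For the students:

5. Tally red, blue, purple and uncolored flies.
6. Report the fraction that fed as colored flies over all flies. Set aside plates below 50%.
7. Work out (red − blue)/(red + blue + purple) and plot it against the sucrose concentration in the drug gel, together with the dye control. A negative score means that gel was avoided.

If you use another drug next year, repeat step 3 at its highest dose, and swap dyes if both stay visible.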